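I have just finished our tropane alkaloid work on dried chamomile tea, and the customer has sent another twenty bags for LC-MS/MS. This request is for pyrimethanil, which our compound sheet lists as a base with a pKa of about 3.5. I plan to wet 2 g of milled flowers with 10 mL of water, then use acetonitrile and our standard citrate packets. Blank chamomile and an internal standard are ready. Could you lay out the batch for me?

Treating every base like atropine would lead you to skip a useful soak, and you could underestimate residues held inside the dry flowers. Keep the water in your plan.

The trouble with tropane alkaloids arises because citrate holds the mixture at pH 5 to 5.5, well below their pKa values. They are almost completely ionized, and probably stay largely in the water when the layers separate. That is why acetonitrile alone is the starting choice for them.

Your compound's pKa of 3.5 lies on the other side of the buffer. Putting it into 1/(1 + 10^(pKa − pH)) gives a neutral share of about 97% at pH 5 and 99% at pH 5.5. Neutral pyrimethanil moves readily into acetonitrile, so ordinary pesticide QuEChERS suits it.

1. Place 2 g of each homogenized sample in a 50 mL tube. Include a blank and a blank fortified near your reporting limit.
2. Pour in 10 mL of water and allow about 30 minutes for the flowers to swell.
3. Add the internal standard and 10 mL of acetonitrile, and shake vigorously for your validated extraction time.
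4. Tip in 4 g of magnesium sulfate, 1 g of sodium chloride, 1 g of trisodium citrate dihydrate and 0.5 g of disodium hydrogen citrate sesquihydrate. Shake immediately for one minute.
5. Centrifuge for five minutes at 3,000 × g or more.
6. Transfer 6 mL of the top layer to 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate. Shake, spin and filter.
7. Quantify against calibrants made in blank chamomile extract, remembering that each milliliter represents 0.2 g of sample.

Release the results when the blank, fortified sample and ion ratios meet your normal criteria.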